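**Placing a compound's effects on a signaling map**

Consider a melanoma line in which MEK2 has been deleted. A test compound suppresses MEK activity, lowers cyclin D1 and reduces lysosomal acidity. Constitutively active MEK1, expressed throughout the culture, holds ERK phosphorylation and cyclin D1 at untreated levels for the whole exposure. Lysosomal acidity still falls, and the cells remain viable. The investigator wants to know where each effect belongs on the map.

A partial rescue can mislead when a treatment inhibits several isoforms and only one is replaced, since a relative may control the remaining output. Separate knockdowns and a test of the common upstream regulator are then needed.

Here, deletion of MEK2 leaves MEK1 as the only member of the pair, so no inhibited partner has been overlooked. Read the rescue in the usual way. Place cyclin D1 downstream of MEK1, and assign the lysosomal effect to a probable separate pathway in this line, leaving its mediator unnamed.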